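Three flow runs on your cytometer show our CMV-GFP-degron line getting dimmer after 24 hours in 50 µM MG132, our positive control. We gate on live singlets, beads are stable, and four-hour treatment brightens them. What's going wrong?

Most likely the treatment is too harsh. A day in 50 µM MG132 suppresses translation and can lower even CMV-driven mRNA, so stressed cells that still gate as live make less GFP. Stable beads and the four-hour brightening show that the cytometer and reporter work.

1. Use four to six hours as your positive control, with matched DMSO. Titrate 2.5, 5 and 10 µM and take the lowest dose giving the full shift.
2. If you need 24 hours, titrate 0.1 to 1 µM MG132 or 10 to 100 nM bortezomib.
3. To confirm the cause, measure GFP mRNA by RT-qPCR at 4 and 24 hours, as its response varies between lines. Also treat a CMV-GFP line lacking the degron and add annexin V, since viability dyes miss early apoptosis. Dimming there too points to reduced synthesis or general toxicity, although stable GFP will fall less.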